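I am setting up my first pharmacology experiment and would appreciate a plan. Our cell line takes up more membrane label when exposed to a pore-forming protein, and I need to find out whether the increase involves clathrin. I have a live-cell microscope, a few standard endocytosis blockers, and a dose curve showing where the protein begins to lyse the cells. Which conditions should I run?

Most people would take the strongest nonlytic dose, verify a blocker on transferrin, and interpret unchanged uptake as independence. However, a blocker can make that dose harmful, and inhibition may disappear in the injured cells. Chlorpromazine can do this with pneumolysin. How widely it happens is unknown, so build the check into your design.

Use a dilution series extending far below the onset of lysis. At each level, include vehicle, blocker, protein and both. Score the percentage of propidium iodide-positive cells during imaging, paying particular attention to the combined treatment.

Work where uptake is still stimulated, positives remain under about 5%, and the blocker causes no additional injury. If it sensitizes cells, reduce the protein and compare at equal cytotoxicity, or replace the blocker if no dose works.

Scale traces to their starting values, divide by the corresponding protein-free control, and compare curve areas within each experiment. Verify blocker activity, and claim independence only if several unrelated treatments fail across doses in intact cells.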